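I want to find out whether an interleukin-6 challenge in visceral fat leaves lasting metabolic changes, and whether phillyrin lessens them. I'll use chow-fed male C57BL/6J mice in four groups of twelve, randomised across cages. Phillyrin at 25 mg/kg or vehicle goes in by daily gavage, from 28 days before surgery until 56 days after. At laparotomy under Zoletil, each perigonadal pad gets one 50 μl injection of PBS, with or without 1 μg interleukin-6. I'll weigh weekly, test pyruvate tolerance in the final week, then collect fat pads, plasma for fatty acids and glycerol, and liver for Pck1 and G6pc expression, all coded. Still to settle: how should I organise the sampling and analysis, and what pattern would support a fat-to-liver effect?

My first question is whether injected interleukin-6 could stay elevated in blood and drive everything systemically. That would require a depot lasting weeks, but PBS provides none, and the cytokine clears from plasma within hours. Some of the 2 μg will escape and briefly reach the liver, so I can't prove an exclusively local trigger, but it won't be circulating on day 56. Any difference then would be a lasting response, although after one pulse it may well be small or absent.

I'm more concerned about keeping the final measurements from disturbing each other. Fasting and pyruvate can shift fatty acids and gluconeogenic transcripts as much as the effect being sought. A few days' recovery should remove that problem.

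I'd therefore test pyruvate tolerance around day 51 or 52, sampling at 0, 15, 30, 60, 90 and 120 minutes. On day 56, I'd collect tissues after a uniform fast of about six hours, at a fixed interval after gavage, with groups interleaved. I'd take chilled EDTA plasma without giving heparin, promptly freeze the same liver lobe, and weigh both pads. I'd divide the fat for histology, freezing and fresh explant glycerol release, which ties lipolysis to the injected tissue. Plasma interleukin-6 would check for continuing endogenous production.

I'd analyse this as a two-by-two factorial, with mouse as the unit, cage accounted for, and pyruvate incremental area as the primary outcome. The interaction tests whether phillyrin lessens the challenge's effect. A fat-to-liver effect would be supported if interleukin-6 raised pad lipolysis, plasma glycerol and fatty acids, hepatic Pck1 and G6pc, and the pyruvate excursion together, with phillyrin shrinking those differences. Liver changes without fat changes would not support it. If the full pattern appears, blocking adipose lipolysis would be the next test of causation.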